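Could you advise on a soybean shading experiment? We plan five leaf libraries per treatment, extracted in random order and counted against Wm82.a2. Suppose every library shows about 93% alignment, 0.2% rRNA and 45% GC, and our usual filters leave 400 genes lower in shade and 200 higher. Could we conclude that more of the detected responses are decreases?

A lopsided list makes me ask whether many entries are echoing one quantity. That can happen with Wm82.a2, which lists dozens of ribosomal DNA segments as genes. When one group's libraries contain less rRNA, possibly from unequal carryover, those models can pass the filters together and inflate its lower list.

That requires a difference in rRNA content, however, and you specify 0.2% throughout. With the fraction low and equal, those models have no shared shift to report, so they would not explain your excess of 200 genes.

Yes, you can read the result in the ordinary way. Normalize and test as planned, and report that, among genes meeting your thresholds, twice as many fell in relative expression under shade as rose.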